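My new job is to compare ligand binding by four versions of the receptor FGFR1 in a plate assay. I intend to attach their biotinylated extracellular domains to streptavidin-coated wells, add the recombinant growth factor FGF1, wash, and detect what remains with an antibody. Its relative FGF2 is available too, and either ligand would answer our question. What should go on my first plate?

I should first test each ligand in receptor-free wells beside wild-type wells, using my planned dose and washes. Recombinant FGF1 binds strongly to streptavidin-agarose beads themselves. That may not carry over to coated plastic, but if it does, my antibody will count stuck ligand and make inactive receptors look functional.

If only FGF1 sticks, I will use FGF2 with its own blank and report FGF2 binding. If both stick, I will try other blocking or washes and retest. I will proceed with a ligand whose blank is far below its wild-type signal.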